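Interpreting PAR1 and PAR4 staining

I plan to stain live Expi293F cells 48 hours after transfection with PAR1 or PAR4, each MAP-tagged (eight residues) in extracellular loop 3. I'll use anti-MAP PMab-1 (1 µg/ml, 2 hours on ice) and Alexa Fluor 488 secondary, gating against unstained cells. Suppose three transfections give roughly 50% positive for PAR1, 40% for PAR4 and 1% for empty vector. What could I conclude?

I picture a newly made receptor facing quality control in the endoplasmic reticulum with eight extra residues in its third extracellular loop. Could it misfold and be held back? Some copies might, but antibody cannot enter an intact cell, so retention would lower the signal. It would have to be nearly complete to erase surface staining, and 40 to 50% positive cells would show that it isn't.

Once at the surface, the receptor could be cleaved and internalised. However, Expi293F cells grow in serum-free suspension, so it meets neither serum thrombin nor trypsin at harvest. Two hours on ice largely stops endocytosis, and an N-terminal cut would leave the loop tag attached anyway.

Might cold, damaged cells simply soak up antibody? Empty-vector cells endure the same transfection and staining, and their 1% puts that background far below the signal. Receptor-specific death would have to be massive, and should be obvious in scatter or with a viability dye.

I would conclude that both tagged receptors reach the surface and that PMab-1 recognises the tag within loop 3 on live cells. I wouldn't infer normal signalling or wild-type trafficking efficiency, or rank the receptors on 50% versus 40%, since those percentages also reflect transfection efficiency and tag accessibility.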